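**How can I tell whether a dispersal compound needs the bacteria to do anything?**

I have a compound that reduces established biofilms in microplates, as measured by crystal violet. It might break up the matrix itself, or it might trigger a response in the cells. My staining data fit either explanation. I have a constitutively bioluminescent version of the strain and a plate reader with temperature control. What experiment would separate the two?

Suppress metabolism reversibly with sodium azide, at a dose you have verified on your biofilms. The familiar preservative range of 0.02–0.2% can be at least 30-fold too low. Cells then keep responding, and your compound falsely appears to work without them.

1. Dissolve azide in your assay medium. For 6% (w/v), make 0.60 g up to 10 mL. That amount is potentially lethal, so weigh it in a fume hood and keep it away from acid.
2. Replace the spent medium on established biofilms with 0.5–10% azide, including azide-free wells. Record luminescence every 15 minutes, preferably overnight.
3. Pick the lowest concentration and shortest exposure that reach background and stay there for the length of your assay. About 6% for 2 hours is the starting point for day-old *Salmonella* in 1:20 tryptic soy broth at 30°C.
4. Pretreat, then replace the liquid with compound plus azide, vehicle plus azide, compound alone, or vehicle alone. The first two need full-strength azide to prevent recovery. The last two are your washout controls.
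5. Incubate for 2 and 4 hours, checking on a parallel plate that suppression holds with compound present.
6. Wash out the azide and stain. After subtracting blanks, calculate percent remaining as 100 × compound absorbance / matched vehicle absorbance. Verify that azide alone preserves biomass.

Dispersal that is blocked by azide and restored by washout supports a need for active cells. Dispersal during confirmed suppression suggests metabolism-independent action. If neither condition disperses, you cannot decide, so check viability and test the compound on biofilms that never met azide.

The suggested dose has a narrow evidence base, so titrate for your own system. Light is only a proxy for ATP, and recovery does not show that all cells survived. Add viable counts and a salt control, using 5.4% sodium chloride to match 6% azide.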